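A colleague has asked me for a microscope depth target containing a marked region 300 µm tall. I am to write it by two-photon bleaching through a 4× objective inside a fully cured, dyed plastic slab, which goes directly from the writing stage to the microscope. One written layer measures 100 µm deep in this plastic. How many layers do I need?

Single-layer height misleads when a printed stack must hold itself together through solvent development, where weak joints can fail despite overlap. Here the plastic is already solid and nothing gets washed, so there are no joints to fail. Ordinary geometry applies, and I have no reason to cut the spacing fivefold. I'll choose a 50 µm step for generous overlap. With height given by (N − 1)s + h, five layers make 4 × 50 + 100 = 300 µm. I'll write those and confirm the depth on the first image stack.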